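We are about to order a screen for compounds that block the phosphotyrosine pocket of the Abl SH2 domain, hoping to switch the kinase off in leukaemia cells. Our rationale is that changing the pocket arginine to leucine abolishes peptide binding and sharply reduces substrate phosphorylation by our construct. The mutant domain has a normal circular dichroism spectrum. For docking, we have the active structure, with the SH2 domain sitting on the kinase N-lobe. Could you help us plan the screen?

Check the rationale before ordering. Your leucine could disturb the surface through which the SH2 domain activates the kinase while leaving the fold, and hence the circular dichroism, intact. A compound that merely displaced ligand would then fail to mimic the mutant.

1. List the SH2 residues touching the kinase in your active structure.
2. Record ¹H-¹⁵N HSQC spectra of ¹⁵N-labelled wild-type and mutant domains without peptide, matching pH, salt, temperature and concentration. Omitting peptide is essential, because differences then cannot come from lost binding.
3. For each assigned residue, calculate Δδ = √[ΔδH² + (0.14 × ΔδN)²]. Flag vanished peaks and shifts about two standard deviations above the background of barely moving peaks.
4. Colour those residues on the structure.

Changes restricted to the pocket support your rationale. Changes reaching the kinase contact leave it unsettled, although they do not prove that the contact is weaker. In that case, look for a substitution that spares the interface, or test whether phosphopeptide stimulates purified wild-type Abl. Commit the screening budget once you have that independent support.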